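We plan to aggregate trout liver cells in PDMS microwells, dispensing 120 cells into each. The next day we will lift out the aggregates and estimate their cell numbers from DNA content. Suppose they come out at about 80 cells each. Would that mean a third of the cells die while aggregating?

Not by itself, since some may never join. Agarose wells cast on copper can strand roughly a tenth to a half of seeded cells on their walls. That range is no correction factor for PDMS, but the risk deserves checking.

Verify delivery with test dispenses. In about five spare wells, focus from rim to floor after two hours and again before harvest, counting cells outside the aggregate. If there are essentially none, use the delivered count as your baseline. Otherwise subtract them first, then investigate any remaining shortfall with a viability stain.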